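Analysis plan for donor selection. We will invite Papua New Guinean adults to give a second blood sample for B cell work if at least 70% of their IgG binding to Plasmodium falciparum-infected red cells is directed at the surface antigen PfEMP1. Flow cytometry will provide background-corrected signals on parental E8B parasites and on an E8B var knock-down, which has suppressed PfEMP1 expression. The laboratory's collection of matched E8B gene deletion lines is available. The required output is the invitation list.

Eligibility depends on the baseline. In E8B, var knock-down leaves roughly double the immune IgG binding left by deleting SBP1, a PfEMP1 trafficking protein. The difference, about 10–20% of parental binding, is enough to move a donor across our cutoff.

We will therefore also stain a stage-matched SBP1 knockout. For each donor, we will calculate (P − K)/P and (P − T)/P, where P, K and T are the corrected parental, knock-down and knockout signals, and report both when they differ. Donors reaching 70% on both will be invited. Those reaching it on only one will form the reserve list.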